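Someone testing protein binding by yeast two-hybrid would naturally assume that colonies carrying the same plasmids behave alike. Sometimes, for reasons unknown, only a small minority report a real interaction, and pooling them gives barely convincing growth. A clear response becomes hard to see once it is measured together with material that doesn't share it.

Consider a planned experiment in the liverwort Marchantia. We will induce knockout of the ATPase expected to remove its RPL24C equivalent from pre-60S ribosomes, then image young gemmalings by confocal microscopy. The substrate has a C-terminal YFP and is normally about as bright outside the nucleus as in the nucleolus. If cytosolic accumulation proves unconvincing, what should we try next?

Each pixel is itself a pool. Stranded molecules are the responding colonies, and free molecules are the silent ones, so a real block could pass for a weak knockout. Arabidopsis adds a warning that dilution alone would not predict: its abundant cytosolic RPL24C-YFP decreases when release stops. That decrease has no established cause and may not occur in Marchantia.

Colonies can be picked apart, but these molecules cannot be scored singly in a confocal image. Seek a nearly empty baseline instead. Try the liverwort version of YFP-NOG1-1, whose yeast counterpart is released only after the substrate. Accept it only if uninduced cells show bright nucleoli and faint cytosol, then score background-subtracted cytosolic gain under identical settings. Finally, analyse cytosolic 60S fractions by mass spectrometry, where a true block should enrich both reporter and substrate.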